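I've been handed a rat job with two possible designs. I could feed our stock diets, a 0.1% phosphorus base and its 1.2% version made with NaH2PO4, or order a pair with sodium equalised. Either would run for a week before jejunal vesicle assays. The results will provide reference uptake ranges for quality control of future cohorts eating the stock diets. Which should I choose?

The supplement changes several things together, which usually risks awarding the whole effect to one of them. Dihydrogen salts add acid, and equalising sodium wouldn't remove it. Intestinal uptake can rise on such diets without doing so on pH-matched ones. Labs disagree and the cause is uncertain, so a claim about phosphate would need checking with a monobasic and dibasic blend.

But the mistake lies in attribution, and I'm attributing nothing. If acid shifts uptake, it will do so in the future cohorts too, and belongs in their reference range.

I'll take the stock diets. I'll use the feeding schedule and sampling time intended for those cohorts, calculate a range for each diet, and label it with the formulation, including the salt.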